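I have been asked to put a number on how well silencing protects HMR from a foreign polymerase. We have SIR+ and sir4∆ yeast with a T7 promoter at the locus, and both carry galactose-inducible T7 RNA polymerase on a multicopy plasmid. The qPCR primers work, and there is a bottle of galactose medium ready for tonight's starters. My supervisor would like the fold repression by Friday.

Those starters belong in raffinose. Silenced chromatin blocks this polymerase well initially but leaks under prolonged exposure, so growing cells in galactose could make a hundredfold or stronger barrier look only two- or threefold. I'll grow both strains in 2% raffinose to OD600 0.7, save an uninduced sample, add galactose to 2%, and collect at 0.5, 1, 2, 4 and 8 hours. Repression is reporter/control in sir4∆ divided by reporter/control in SIR+. I'll quote the two-hour value, with its time, provided sir4∆ is then strong and SIR+ still near baseline.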